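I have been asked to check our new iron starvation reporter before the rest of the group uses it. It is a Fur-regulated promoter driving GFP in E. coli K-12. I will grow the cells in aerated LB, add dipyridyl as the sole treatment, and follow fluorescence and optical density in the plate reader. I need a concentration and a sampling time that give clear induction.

Dipyridyl in aerobic E. coli makes me pause. Combined with the membrane-active compound SM10, it increases killing and hydroxyl radical probe signal in at least one strain, and a chelator-only control does not reveal this. Other labs find protection with other agents. If I were testing how a drug kills, I would therefore check that pairing with a radical probe and compare killing with and without oxygen.

Here, though, dipyridyl is the only treatment. There is no second compound for it to interact with, and I am drawing no conclusion about radicals. I want it to restrict iron and relieve Fur repression, which is its ordinary job. The usual reporter controls will do.

1. I will grow three independent cultures each of the reporter strain and a promoterless control to early exponential phase.
2. I will distribute them into wells with 0, 50, 100, 200 and 300 µM dipyridyl, keeping the solvent concentration constant. Each dose also gets a medium blank.
3. I will add extra iron to a parallel set, to confirm that restoring iron suppresses induction.
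4. I will read GFP and optical density every ten minutes for four hours at 37 °C, with shaking.
5. After subtracting blanks, I will divide fluorescence by optical density and subtract the corresponding promoterless value.
6. I will compare treated and solvent wells at similar densities, since iron restriction can slow growth and so change how much GFP accumulates.

I will run the plate as planned and recommend the lowest dose and earliest time that give reproducible, iron-suppressible induction while the cells are still growing well.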